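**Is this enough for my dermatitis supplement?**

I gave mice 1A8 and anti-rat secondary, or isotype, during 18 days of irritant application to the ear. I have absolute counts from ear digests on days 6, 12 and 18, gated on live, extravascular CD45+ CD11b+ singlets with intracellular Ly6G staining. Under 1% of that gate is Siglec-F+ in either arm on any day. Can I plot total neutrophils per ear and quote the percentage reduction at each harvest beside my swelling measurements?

**Best answer**

Your Siglec-F+ fraction stays below 1% in controls, and that settles it: the total is appropriate.

Totals become troublesome when a tissue has substantial numbers of both Siglec-F+ and Siglec-F− neutrophils. In nasal mucosa, for example, a long course of these antibodies can hold down the first group while the second partly persists, leaving an average that describes neither. Reports of that behaviour are few and do not all agree, so it is worth checking the composition of any new model. You already have that information. Even complete loss of your Siglec-F+ cells would account for less than one percentage point of depletion, and a separate curve would mostly show counting noise.

Go ahead and plot neutrophils per ear for each mouse. On days 6, 12 and 18, quote 100 × (1 − average treated count / average isotype count for that day), with its confidence interval. Your intracellular stain already deals with masking by injected 1A8. Then discuss swelling in light of how large and sustained the reduction was.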